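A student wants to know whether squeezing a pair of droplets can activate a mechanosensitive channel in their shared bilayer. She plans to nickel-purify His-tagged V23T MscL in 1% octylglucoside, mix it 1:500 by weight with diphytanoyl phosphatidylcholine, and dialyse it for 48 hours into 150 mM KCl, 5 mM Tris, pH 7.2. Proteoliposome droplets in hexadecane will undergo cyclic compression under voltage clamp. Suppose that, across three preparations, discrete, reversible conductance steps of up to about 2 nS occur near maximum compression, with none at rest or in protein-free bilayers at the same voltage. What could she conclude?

The obvious reading is that compression raises bilayer tension and opens V23T MscL. Steps of up to about 2 nS fit its partial and full openings at this salt concentration.

Could leftover octylglucoside instead make the stressed bilayer leak? That is unlikely, because this detergent has a high critical micelle concentration and is readily removed by 48 hours of dialysis. Detergent defects also tend to be erratic, unlike discrete, reversible steps recurring across three preparations. The silent protein-free bilayers argue against compression or voltage alone being responsible.

The reading holds. She can conclude that squeezing the droplets reversibly activates reconstituted V23T MscL under these conditions.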